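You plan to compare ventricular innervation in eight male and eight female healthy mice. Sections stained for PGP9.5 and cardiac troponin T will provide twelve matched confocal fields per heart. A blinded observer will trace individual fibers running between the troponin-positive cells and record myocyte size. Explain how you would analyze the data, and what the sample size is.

Model answer. The analysis presumes that a marker identifies the intended structure, which fails if other cells sharing it enter the tally. In inflamed skin, for example, cells bearing the neutrophil marker Ly6G also display macrophage markers and inflate macrophage counts. Cardiomyocytes similarly contribute most of the mouse ventricle's PGP9.5, so homogenate blots cannot measure its nerves.

Here, however, only resolved fibers between myocytes are traced. Muscle signal stays out of the measurement, and PGP9.5 serves its usual purpose.

Divide fiber area by myocardial area and average the twelve fields for each heart. Compare the sexes with eight values per group, reporting the difference in density, its confidence interval and myocyte size.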